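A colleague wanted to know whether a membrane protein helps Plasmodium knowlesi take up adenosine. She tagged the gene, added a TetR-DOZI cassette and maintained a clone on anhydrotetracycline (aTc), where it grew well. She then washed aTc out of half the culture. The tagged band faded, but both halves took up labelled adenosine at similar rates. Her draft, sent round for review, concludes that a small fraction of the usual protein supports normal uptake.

The draft cannot claim normal uptake without the unmodified parent. Tagging or incomplete rescue by aTc can impair even a clone that grows well, and a defect shared by both halves cancels in their ratio.

She should measure initial uptake per cell in stage-matched parent and clone, each with and without aTc, then divide each clone rate by the corresponding parental rate. If both fall equally short, the line is already impaired and further depletion had no detectable effect. Normal uptake might still require the full amount of protein.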